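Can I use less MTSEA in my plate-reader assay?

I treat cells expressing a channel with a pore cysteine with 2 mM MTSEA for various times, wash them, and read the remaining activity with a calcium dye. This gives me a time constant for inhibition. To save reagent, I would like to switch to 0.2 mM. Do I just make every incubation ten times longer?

Best answer: Measure it first, because your new time points could miss most of the decay. Millimolar MTSEA can nearly saturate modification, apparently because a slow conformational change must expose the cysteine. Tenfold dilution may then only double the time constant.

Run time courses at 2, 0.5 and 0.1 mM at fixed pH. Fit τ = τmin × (1 + K/C) by plotting τ against inverse concentration with a free intercept. Read off τ at 0.2 mM and sample out to five times that. Evidence for saturation is limited, and a negligible intercept would justify your tenfold scaling.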